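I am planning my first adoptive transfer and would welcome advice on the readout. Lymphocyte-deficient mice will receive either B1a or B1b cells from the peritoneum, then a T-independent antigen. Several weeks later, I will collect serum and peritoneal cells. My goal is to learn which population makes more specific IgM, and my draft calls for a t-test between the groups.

Build the analysis around what each mouse carries at the end. Animals given B1a cells sometimes finish with both populations and match the B1b group's response, so a t-test can miss a real difference. Adjusting for total B cells leaves that mixture unresolved.

Count each lavage, stain it, and convert the live-cell fractions of CD5-positive and CD5-negative B1 cells into absolute numbers. Then make two scatterplots of specific IgM, one per subset, and see which trend holds within groups. Not every lab sees such mixing, and the evidence is modest, so let your counts decide.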